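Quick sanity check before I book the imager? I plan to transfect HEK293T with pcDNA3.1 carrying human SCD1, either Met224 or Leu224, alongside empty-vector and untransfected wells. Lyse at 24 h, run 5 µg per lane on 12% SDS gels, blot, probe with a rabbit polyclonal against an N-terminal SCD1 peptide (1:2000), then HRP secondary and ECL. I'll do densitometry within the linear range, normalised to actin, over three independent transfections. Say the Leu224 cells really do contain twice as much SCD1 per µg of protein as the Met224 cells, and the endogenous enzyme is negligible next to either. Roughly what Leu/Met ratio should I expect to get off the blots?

The blot ratio will match the protein ratio if both variants are recovered, transferred and detected equally well, and if the loading correction is independent of SCD1.

One concern is that the substitution could alter antibody binding. To erase a twofold difference, it would have to halve the signal per Leu224 molecule. However, the antibody recognises an N-terminal peptide, roughly 200 residues from position 224, and that sequence is identical in both constructs. SDS also largely removes the folding through which a distant residue might influence the epitope. Any binding difference should therefore be negligible.

SCD1 is also a multipass membrane protein, so it can be incompletely extracted or aggregate on boiling. This would distort the ratio only if the variants lost different fractions. A conservative exchange of one hydrophobic residue is unlikely to cause that, and equal fractional losses cancel. Warming samples gently in SDS buffer will help preserve the signal.

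Finally, SCD1 runs at roughly 37 to 40 kDa, close to actin at 42 kDa. Residual SCD1 signal on a reprobed membrane could inflate the actin reading and compress the ratio. A 12% gel should normally separate them, and effective stripping or a parallel actin blot removes the concern.

With endogenous enzyme negligible and densitometry in the linear range, the expected Leu/Met ratio is about 2. Individual transfections might give roughly 1.5 to 2.5 through ordinary blotting scatter, with no reason to expect a systematic bias towards either variant. The imager can be booked as planned.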